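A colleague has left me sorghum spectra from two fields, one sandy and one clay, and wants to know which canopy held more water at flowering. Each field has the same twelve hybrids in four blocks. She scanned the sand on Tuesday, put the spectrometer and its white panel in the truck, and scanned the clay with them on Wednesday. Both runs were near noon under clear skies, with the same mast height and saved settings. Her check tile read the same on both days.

Is there anything to settle before I compare the fields? Water indices at 970 nm can be offset when datasets come from spectrometers with different mirrors or gratings, or from either side of an optical refit. White referencing may not remove that, and I would then need simultaneous readings of shared plots. But she took one instrument to both fields on consecutive days, and the tile shows no drift. These values already share a scale, so I can go straight to the analysis.

I will calculate NWI-3 = (R970 − R880)/(R970 + R880) for each scan and average within plots, since repeat scans are subsamples. Then I will fit field, hybrid, and their interaction, with blocks nested in field, and report the field difference with its confidence interval. The field with the more negative mean had more canopy water by this index.

My summary will describe these two particular fields, because one field of each soil cannot support a general claim about sand and clay.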